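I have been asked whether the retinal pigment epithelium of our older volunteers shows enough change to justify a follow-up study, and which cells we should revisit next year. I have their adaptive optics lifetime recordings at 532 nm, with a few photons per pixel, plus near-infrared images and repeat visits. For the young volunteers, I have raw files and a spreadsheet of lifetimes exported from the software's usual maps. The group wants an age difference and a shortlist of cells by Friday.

With so little light, I should sum each cell's photons and fit once. But I cannot compare those values with the spreadsheet, which came from pixel-kernel fits. Pooling tends to give longer lifetimes in dim retinal data, possibly because sparse histograms underrepresent the slow tail. Aging also lengthens lifetimes, so I could manufacture an age effect while reduced χ² stayed near 1.

Both groups therefore need identical processing.

1. I will segment the near-infrared image, smoothing only that image, and align the 532 nm channel using vessels and fluorescence patterns.
2. I will sum raw histograms within complete cells, leaving out one-pixel borders.
3. For cells with at least 300 photons, I will fit two exponentials by maximum likelihood and calculate τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.
4. From each histogram, I will calculate the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the laser repetition rate.

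The shortlist should rest on phasors, which repeat best. A cell's τm wanders by several percent, and its separate components are so unstable that I will report them only as image averages. For the age comparison, my sample size is the number of people.

Evidence for the offset is thin and labs disagree, so I need paired kernel and cell fits of our own recordings. I will also randomly thin cell histograms to kernel-level counts, which should lower τm if photon shortage is responsible. A Bayesian refit will show whether the estimator matters.

Before sending anything, I will compare forward with backward scans and first with second visits. Shifting the mask one pixel should preserve cell values, while rotating it 90° should destroy agreement.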